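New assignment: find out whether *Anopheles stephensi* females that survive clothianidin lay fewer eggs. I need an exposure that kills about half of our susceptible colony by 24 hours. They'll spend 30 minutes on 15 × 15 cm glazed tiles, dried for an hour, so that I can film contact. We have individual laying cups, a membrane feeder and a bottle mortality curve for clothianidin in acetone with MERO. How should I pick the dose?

The only calibration I have belongs to a different piece of equipment. What I need to reproduce is a level of biological stress, and the same quantity per area may not impose the same stress when it's presented differently.

Could I read the dose off the bottle curve anyway? For something applied in acetone alone, roughly yes. But insecticides that depend on MERO can be 10–200 times less potent on tiles. No one knows why, so I can't calculate a correction. At the bottle LC50, nearly all my females would live. If they then laid normally, I might report that surviving a half-lethal exposure costs nothing, without ever having given one.

So I need a tile curve, and the MERO level comes first, because it shifts clothianidin's potency much more there than in bottles. I'll try 2000 ppm, with MERO-only females checked for both survival and egg laying.

Using that diluent and 1.125 ml per tile, I'll dilute fivefold from 10 mg/ml, covering 500 to about 0.006 mg/m². The midpoint should be somewhere near 1 mg/m², or 0.02 mg/ml, though that's only a pointer. I'll add doses around the transition, repeat on independent coatings, and use my own LC50 for the egg experiment, with MERO, volume and timings locked.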